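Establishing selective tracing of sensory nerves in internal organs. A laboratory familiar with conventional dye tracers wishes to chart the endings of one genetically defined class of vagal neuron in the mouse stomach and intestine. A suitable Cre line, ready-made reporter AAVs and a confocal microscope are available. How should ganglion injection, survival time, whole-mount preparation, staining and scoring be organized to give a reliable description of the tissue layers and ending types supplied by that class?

Inject a Cre-dependent reporter directly into the nodose ganglion and map its endings in layer-separated whole mounts. Use about 150 to 250 nl of AAV9-FLEX-tdTomato at around 5 × 10^12 genomes per ml, delivered slowly by glass pipette with Fast Green. Inject left and right ganglia in separate groups of four to six mice, since their territories differ, and include Cre-negative controls. Allow four to six weeks for terminal filling.

After perfusing with saline, open the stomach and measured intestinal segments, pin them flat, and fix overnight in 4% paraformaldehyde. Peel the muscle, with its myenteric plexus, from the mucosa and submucosa. Reserve strips for thick cross sections, which show villus endings better.

Stain with anti-RFP for two to three days in 0.5% Triton, adding HuC/D to locate enteric neurons. Check each ganglion for labeling efficiency and the class marker.

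Tile each preparation, then collect confocal stacks on a systematic grid. Using predefined criteria, score intraganglionic laminar endings, intramuscular arrays and mucosal endings by layer, region and density per animal. Before declaring an ending type absent, confirm that a co-injected Cre-independent GFP reporter reveals it in the same tissue.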